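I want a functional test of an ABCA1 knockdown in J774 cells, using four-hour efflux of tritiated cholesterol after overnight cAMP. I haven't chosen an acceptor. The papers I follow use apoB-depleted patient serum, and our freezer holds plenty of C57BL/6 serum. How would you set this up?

Best answer: Be careful about carrying a published signal size to material from another source. When several routes feed one measurement, experience builds in their original proportions. Gene delivery doses set on ordinary cells mostly reflect the better of two receptors, for example, and greatly overpromise when it is missing.

Your papers reflect human serum's substantial ABCA1 share. Expect that from your freezer stock, and you could discard a successful knockdown.

With apoB-depleted mouse serum, only about 1 point (range 0–2) of the 10–12% total is ABCA1-mediated, so even perfect silencing would barely show. Use lipid-free apoA-I instead. Test control and knockdown cells in triplicate after 16–18 hours with and without 0.3 mM cpt-cAMP. Control efflux should rise severalfold, and an effective knockdown should blunt that rise.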